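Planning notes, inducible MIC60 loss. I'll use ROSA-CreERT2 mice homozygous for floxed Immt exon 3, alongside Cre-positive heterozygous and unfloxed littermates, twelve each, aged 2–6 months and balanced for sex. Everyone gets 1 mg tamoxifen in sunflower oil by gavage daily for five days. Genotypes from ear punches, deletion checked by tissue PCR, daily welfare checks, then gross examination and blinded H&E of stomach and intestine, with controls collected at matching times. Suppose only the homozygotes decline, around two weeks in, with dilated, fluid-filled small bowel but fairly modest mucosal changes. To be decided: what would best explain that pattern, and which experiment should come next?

The best explanation is intestinal pseudo-obstruction from mitochondrial failure in smooth muscle, enteric neurons or interstitial cells of Cajal. Next, I'll measure gut transit before overt decline, paired with organ-bath contractility.

Marked dilation with modest mucosal damage suggests failed propulsion, and the delay fits gradual loss of MIC60 and cristae. Could gavage be responsible? The healthy Cre-positive controls get identical dosing, tamoxifen acts systemically once absorbed, and local injury should mainly damage mucosa around dosing, which ended about nine days earlier. The route doesn't explain this pattern.

Weak carbachol and KCl responses would implicate muscle, selective loss of nerve-evoked responses would implicate neurons, and disordered slow waves would implicate the pacemaker cells.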